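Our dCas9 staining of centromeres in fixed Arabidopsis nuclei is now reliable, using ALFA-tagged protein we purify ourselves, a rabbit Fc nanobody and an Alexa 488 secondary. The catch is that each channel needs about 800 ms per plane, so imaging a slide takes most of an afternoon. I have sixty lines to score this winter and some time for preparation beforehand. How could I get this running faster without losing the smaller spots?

I'd put six ALFA tags on each end of the dCas9, so each molecule recruits more antibody and small spots survive shorter exposures. Three adjacent tags are no brighter than one, possibly because antibodies crowd, but signal then rises almost proportionally up to twelve in total. Twelve per end labels more weakly, with more background.

1. Vary the codons to limit recombination, and check that the protein purifies at full length. Short linkers are fine but add no brightness.
2. Compare it with your current protein at 100, 200, 400 and 800 ms, retitrating nanobody and secondary. From a single tag, 200 ms is plausible, but choose the shortest exposure that preserves spot counts.
3. Shorten DAPI separately. If it also needs 800 ms, check the lamp and filters.
4. Use your highest NA objective, 0.3 µm steps and stacks covering only the nuclei. Bin only if pixels stay around 100 nm or smaller.

If cloning stalls, try an Alexa Fluor Plus 488 secondary and automated overnight acquisition.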